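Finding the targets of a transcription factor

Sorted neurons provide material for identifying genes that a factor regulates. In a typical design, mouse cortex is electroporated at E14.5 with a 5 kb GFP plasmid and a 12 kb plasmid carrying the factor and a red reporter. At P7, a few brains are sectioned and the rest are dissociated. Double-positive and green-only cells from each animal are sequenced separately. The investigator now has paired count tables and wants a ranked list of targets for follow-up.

Rank targets against double-positive cells from control animals given the same GFP plasmid and an inert red plasmid of 12 kb. Green-only cells make a biased baseline. Short DNA is thought to move farther through the progenitor zone, so it also enters earlier-born neurons that settle deeper. Long DNA is weighted toward later-born, superficial neurons, contrary to what copy dilution suggests. Genes that vary with maturity or laminar position can consequently pass for targets, and pairing samples by animal does not remove them.

Prepare the control at the effector's molarity, confirm comparable supercoiling by running both uncut, and use identical sorting gates. Test factor against control double-positive samples, with animals as replicates. Also compare double-positive with green-only cells within the controls, which reveals the genes that differ through delivery alone.

Support for the penetration mechanism is indirect, so check control sections by measuring pia-to-soma distances for both populations in each brain. Even overlapping bands a few tens of micrometers apart indicate unequal sampling. Until these controls exist, treat the original ranking as provisional.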